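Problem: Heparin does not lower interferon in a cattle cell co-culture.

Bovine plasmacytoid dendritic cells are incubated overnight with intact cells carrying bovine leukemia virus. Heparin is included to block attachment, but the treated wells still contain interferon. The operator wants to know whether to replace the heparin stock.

Check the form of the virus before blaming the stock. Virions held in surface matrix may escape competition, and multivalent heparin may promote adhesion. With the related HTLV-1, limited evidence points to increased contacts and interferon without detectably altered transmission. Do not assume that this carries over to cattle. Titrate heparin against free virions and intact cells side by side, comparing viral binding. Within each animal, measure conjugates at 4–5 hours and interferon at 20–24 hours. If both rise while a soluble TLR7 agonist response is unchanged, suspect adhesion. Assay transmission separately.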